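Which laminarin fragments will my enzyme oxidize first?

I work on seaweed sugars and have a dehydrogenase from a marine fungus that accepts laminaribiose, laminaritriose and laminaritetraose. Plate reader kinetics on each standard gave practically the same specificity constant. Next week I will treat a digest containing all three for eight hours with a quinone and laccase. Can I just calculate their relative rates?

Normally you would multiply each specificity constant by its sugar's concentration, but values obtained separately can miss a bias toward longer chains in a shared reaction. Nobody knows how widespread that is, so measure it.

Combine equal molar amounts under your eight-hour conditions, alongside single-sugar controls with the same enzyme doses per reducing end. Take several samples before anything runs out. Determine every sugar and its acid by calibrated chromatography, making sure their sum stays fixed. Your preference is ln(1 − fA)/ln(1 − fB), using fractions converted in the mixture. Overlapping control curves cannot substitute for that.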